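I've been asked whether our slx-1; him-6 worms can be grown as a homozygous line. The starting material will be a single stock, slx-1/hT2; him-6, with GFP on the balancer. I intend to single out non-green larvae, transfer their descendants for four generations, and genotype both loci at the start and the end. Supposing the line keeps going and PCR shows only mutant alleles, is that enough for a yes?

These homozygotes arise by segregation from balanced mothers, and how well they breed can depend on the stock that supplied them. From an nT1 stock, this genotype leaves no viable progeny, so a zero from one source would send me off to derive it another way.

But I would be reporting living, fertile animals of confirmed genotype. They answer the question directly, and failure from some other stock could not undo that. I don't need another balancer. I'll propagate and genotype as planned, and report that this line breeds if it does.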